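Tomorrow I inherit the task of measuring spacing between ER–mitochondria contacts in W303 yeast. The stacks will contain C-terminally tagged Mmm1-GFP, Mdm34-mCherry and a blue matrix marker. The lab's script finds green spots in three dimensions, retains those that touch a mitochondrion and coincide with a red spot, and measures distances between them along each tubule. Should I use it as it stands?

Requiring both a mitochondrion and Mdm34 at each green spot is the essential step, and the script does it already. Taking every Mmm1 spot would be a mistake, because about a quarter of W303 cells with a C-terminal Mmm1 tag contain spots lying off mitochondria with no detectable partner from the ERMES tether.

Whatever produces those spots, they fail both requirements and never reach my distance calculation. The retained spots have two ERMES subunits in the right place. I'll leave the script unchanged and measure the spacing.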